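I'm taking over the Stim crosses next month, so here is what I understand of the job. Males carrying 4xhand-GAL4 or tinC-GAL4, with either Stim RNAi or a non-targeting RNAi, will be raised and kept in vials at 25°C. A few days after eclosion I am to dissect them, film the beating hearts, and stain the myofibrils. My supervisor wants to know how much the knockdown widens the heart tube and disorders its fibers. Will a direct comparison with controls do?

My numbers will come from the heart itself. Each movie gives the distance between the heart walls at full relaxation and full contraction, and each stained preparation shows how the myofibrils lie in that same tube.

The trouble I associate with these flies belongs to lifespan assays. Stim knockdown with 4xhand-GAL4 leaves many adults with blistered or torn wings, and carrying them causes much of the early death in males, so a survival deficit overstates the heart's part. I am not counting deaths, though. Dilation and myofibril disorganization are valid heart phenotypes, and they occur with tinC-GAL4 as well, where the wings are normal. Whatever damages the wings, it doesn't undermine these measurements.

A direct comparison will do. I'll keep the flies intact until dissection, measure diastolic and systolic diameters at the same abdominal segment in each animal, and score fiber organization from the stained images. Then I'll compare each knockdown with its own driver's control and give my supervisor the change in diameter and the fraction of disorganized hearts.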